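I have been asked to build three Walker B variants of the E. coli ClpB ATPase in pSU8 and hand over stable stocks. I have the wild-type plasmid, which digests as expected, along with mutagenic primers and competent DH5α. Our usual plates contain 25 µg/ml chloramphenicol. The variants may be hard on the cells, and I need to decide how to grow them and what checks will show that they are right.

My instinct is to select firmly and watch for deletions. Deletions are possible, but this vector can also grow. With a burdensome insert, 25 to 40 µg/ml chloramphenicol can select for host IS10 inserted between the cat promoter and coding sequence. Its outward-facing promoters probably help struggling cells resist the drug. My clpB reads would look perfect in a plasmid 1.3 kb too large. IS10 has been reported in DH5α, so the listed genotype gives me no assurance.

The dose matters most, and I have to set it before transforming. I will make plates and broth at about 10 µg/ml, confirm that untransformed DH5α is suppressed, and go higher only as far as necessary.

Next, I will save some of each starting DNA, freeze clones early and minimise passages. I will also ask whether anyone has a verified IS10-free host.

Then I will separate insert from backbone with enzymes that do not cut IS10 and size both. I want a 2.3 kb backbone. A 3.6 kb band beside an unchanged insert points to insertion, and both backbone bands together mean a mixture. To confirm, I will amplify across the cat promoter and sequence, looking for IS10 with a flanking 9 bp duplication about 50 bp before the start codon.

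The sound wild-type plasmid cannot vouch for the variants, because one amino acid change can make a construct susceptible. Evidence on dose is also sparse. I will therefore passage each variant at 10 and 40 µg/ml, diluting 1:1000 daily for six days, and compare daily minipreps with the starting DNA and a stable control plasmid.

If a stock has gained IS10, I will restart from an unaffected clone at the low dose. Mild selection only reduces the risk, so every stock gets a digest before I hand it over.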